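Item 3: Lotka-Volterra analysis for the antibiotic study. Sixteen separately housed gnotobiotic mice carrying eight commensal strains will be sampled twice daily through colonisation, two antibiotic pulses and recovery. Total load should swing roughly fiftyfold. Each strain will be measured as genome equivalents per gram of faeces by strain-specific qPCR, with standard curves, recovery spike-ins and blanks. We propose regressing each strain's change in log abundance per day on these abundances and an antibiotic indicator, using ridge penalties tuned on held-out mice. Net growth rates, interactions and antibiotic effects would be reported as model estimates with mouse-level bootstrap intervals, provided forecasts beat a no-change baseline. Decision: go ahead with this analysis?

A fiftyfold swing in total load would badly confound a model fitted to relative abundances, but strain-specific qPCR per gram supplies the absolute scale that Lotka-Volterra equations need. Spike-ins cover changes in extraction recovery, and standards and blanks establish where low readings stop being meaningful. With a defined community, there are no unmeasured resident bacteria driving the dynamics, and separate housing makes the mouse a defensible unit for both validation and resampling.

Each strain's equation has ten coefficients: one growth rate, eight abundance terms and an antibiotic effect. Sixteen densely sampled mice provide plenty of observations, although what matters more is whether the strains move independently enough to distinguish their effects. Colonisation, two pulses and recovery give much better opportunities for that than a steady state would. Some correlation will remain, and ridge penalties stabilise the fit at the cost of shrinking coefficients, so the intervals describe the penalised estimates.

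Measurement noise enters both the starting abundance and the subsequent change, which can exaggerate self-limitation and flatter a comparison with no change. That risk is greatest when abundances barely move beyond assay error, whereas the expected changes here are far larger than ordinary qPCR scatter. Twice-daily sampling will miss faster dynamics, and DNA from dead cells may blur the onset of killing. These would matter more if the aim were true division and death rates, but the proposal concerns net changes in faecal genome equivalents.

Successful forecasts would likewise not prove that one strain acts directly on another. The proposal makes no such claim: it presents the coefficients as model estimates, attaches uncertainty at the level of the animal, and withholds them if the model cannot outpredict a simple baseline. The measurements and design support that scope, so go ahead with the analysis as proposed.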